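How does anyone isolate a mutant in an essential system? For ESX-5, a secretion apparatus of slow-growing mycobacteria, I read that the survivors have leaky outer membranes, which make it dispensable. Unrelated envelope defects get selected along with the mutation. More generally, demanding growth from damaged cells recovers those with a way out.

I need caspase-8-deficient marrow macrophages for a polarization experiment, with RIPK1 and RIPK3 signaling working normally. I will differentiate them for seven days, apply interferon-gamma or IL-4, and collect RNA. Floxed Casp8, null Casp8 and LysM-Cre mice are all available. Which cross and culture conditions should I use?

I am also demanding growth from cells deprived of something that they need, so exceptions will be favoured. Early progenitors depend on caspase-8, and their easiest way out is probably to escape excision. I could end up profiling ordinary macrophages and reporting no effect. Supplying a bypass, the equivalent of a leaky membrane, won't do either, because blocking necroptosis suppresses much of the cytokine phenotype.

Fortunately, Casp8 flox/flox LysM-Cre marrow can give deficient cells unaided in 100 ng/mL recombinant M-CSF. The tempting flox/null cross can fail in L929 medium, perhaps because its single excision comes lethally early. Nobody has separated genotype from medium, and outcomes vary among groups. I will adopt both flox/flox donors and the high dose, compare yield with Cre-negative littermates, and verify deletion by PCR and immunoblot before polarizing.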